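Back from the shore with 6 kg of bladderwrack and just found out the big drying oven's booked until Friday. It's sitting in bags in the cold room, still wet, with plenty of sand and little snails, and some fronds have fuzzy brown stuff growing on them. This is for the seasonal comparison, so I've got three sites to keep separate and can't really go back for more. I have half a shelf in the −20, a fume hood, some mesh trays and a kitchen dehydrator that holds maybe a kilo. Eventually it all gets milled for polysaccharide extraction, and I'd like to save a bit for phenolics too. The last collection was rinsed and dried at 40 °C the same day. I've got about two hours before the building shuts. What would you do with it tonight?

I'd dry about 300 g from each site in the dehydrator tonight at 40 °C and freeze the rest. That gives you roughly 60 g dry per site, treated like the last collection, for the seasonal comparison.

- Label bags and trays first, and handle one site at a time, allowing 25 minutes each.
- Pick off snails and rinse briefly in the same kind of water as last time, without soaking. Wipe off the fuzz, probably epiphytic algae, and cut out badly overgrown parts. Blot well.
- Take the dehydrator portions from several plants, weigh them and spread them on separate trays. Check the temperature with a thermometer, as kitchen dials are unreliable.
- Freeze 50 to 100 g per site for phenolics, wrapped in foil, to freeze-dry later. Use dried material for any comparison with last season's phenolics.
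- Pack the remainder flat in freezer bags with the air pressed out. If time runs short, freeze it unwashed.

If the freezer fills or the dehydrator can't run unattended, spread fronds thinly on mesh in the running hood, then finish at 40 °C tomorrow.

Dry to constant weight before milling. On Friday, put the frozen bulk straight into the oven on solid trays, since thaw drip carries away polysaccharide, and keep it labeled as a separate batch.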